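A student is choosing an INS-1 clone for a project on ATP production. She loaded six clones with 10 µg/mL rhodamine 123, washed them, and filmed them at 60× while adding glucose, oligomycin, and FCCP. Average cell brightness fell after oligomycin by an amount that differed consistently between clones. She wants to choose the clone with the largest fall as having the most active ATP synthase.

**Can those falls rank the clones?**

No. Oligomycin can dim mitochondria, whose quenched fluorescence is assumed constant, so cells may darken without hyperpolarizing.

**What should she measure instead?**

She should high-pass filter each movie, make a maximum projection over time, and outline nuclear areas that mitochondria never enter. Their unfiltered, background-subtracted intensity, divided by baseline, tracks cytosolic dye and should rise with FCCP.

**What would expose a false response?**

Filtered mitochondrial and whole-cell signals would fall while nuclei stayed flat. Even true nuclear falls cannot rank clones without considering mitochondrial content and starting potential.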